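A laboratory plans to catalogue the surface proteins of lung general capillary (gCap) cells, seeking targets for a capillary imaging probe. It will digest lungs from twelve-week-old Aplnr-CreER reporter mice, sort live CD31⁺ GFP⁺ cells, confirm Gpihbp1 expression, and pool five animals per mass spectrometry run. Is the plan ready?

Model answer: The catalogue assigns everything in a mixture to its commonest member. Any minority that passes both the selection and the quality check will have its products listed under the wrong name.

Labelled venules pass both, being GFP⁺ and expressing Gpihbp1. An abundant venous protein could thus be chosen as a capillary target, so the plan needs revising.

This driver yields gCap-enriched endothelium of unmeasured purity, with around 4% of labelled cells in sections belonging to veins and arteries. Pilot a CD157⁻ Kit-high gate, intended to reject venous cells and favour gCap cells, setting boundaries with fluorescence-minus-one controls. Both antibodies need validation, so compare the parent, retained and rejected fractions for transcripts not used in sorting. Venous Slc6a2 and Amigo2 and arterial Gja5 should fall in the retained cells. Tighten the gate until they stop falling or yield becomes limiting, and only then collect for proteomics.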